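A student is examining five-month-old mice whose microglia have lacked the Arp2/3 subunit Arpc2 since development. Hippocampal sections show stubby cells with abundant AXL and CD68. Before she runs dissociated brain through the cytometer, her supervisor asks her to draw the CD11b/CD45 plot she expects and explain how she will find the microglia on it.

1. How do these cells acquire their staining pattern?

Developmental Arp2/3 loss can raise activation markers while lowering identity markers, affecting some cells more than others.

2. What should she draw?

She should draw two CD45-low populations, one with control-like CD11b and one much dimmer. Reactive histology does not justify adding a CD45 rise. Evidence is limited, so she must test this prediction.

3. How should she find the cells?

She should inspect all CD11b levels among CD45-low cells against a fluorescence-minus-one control. Requiring bright CD11b could exclude the most altered microglia.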